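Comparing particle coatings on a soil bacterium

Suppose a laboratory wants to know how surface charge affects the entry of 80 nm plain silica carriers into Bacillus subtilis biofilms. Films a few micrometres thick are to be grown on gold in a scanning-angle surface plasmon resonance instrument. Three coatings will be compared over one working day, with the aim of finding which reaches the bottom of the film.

The natural first choice is to look for an increase in resonance angle as material arrives. A related system shows why this can mislead. When roughly 190 nm coated ceria-silica particles meet day-old Staphylococcus aureus biofilms, the angle declines for some eight hours, whether they are cationic, anionic or near-neutral. The early difference lies in minimum reflectivity, which rises only with cationic particles, probably because they scatter or absorb light at the base.

Both quantities should therefore be fitted from full scans, with dip depth preserved. Inject at the growth plateau, t₀, calculate ΔR = R(t) − R(t₀) for minimum reflectivity and Δθ = θ(t) − θ(t₀) for angle, and subtract the corresponding changes in an untreated film.

Here the species differs, and small silica particles scatter weakly, so they might arrive without raising R. Run cationic, anionic and particle-free channels together, using particles of calibrated fluorescence, and image them hydrated at 3–4 hours. Follow the angle for 24–48 hours, and base the penetration comparison on imaging until ΔR is shown to track the amount at the base.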